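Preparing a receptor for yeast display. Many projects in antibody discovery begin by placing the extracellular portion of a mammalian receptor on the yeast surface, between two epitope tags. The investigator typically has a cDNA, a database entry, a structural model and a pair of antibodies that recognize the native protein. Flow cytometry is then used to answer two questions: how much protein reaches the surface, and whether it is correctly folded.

Most people first clone the whole annotated extracellular region and expect normal display. That annotation, however, marks which side of the membrane a residue occupies, and it may include a hydrophobic stretch beyond the folded domain. Even a dozen or so such residues can strongly reduce both tag signals and leave conformational binding near background. A retained native signal peptide is also harmful. The likely cause is aggregation and retention of the entire fusion, although the mechanism is untested and the evidence rests on one receptor.

Omit the native signal peptide, since the vector provides one, and inspect both ends for hydrophobic residues outside the fold. Build versions with and without each suspect segment, treating exon junctions as candidate boundaries and sparing structural cysteines and necessary epitopes. In three independent inductions, measure both tags and both antibodies, and express each geometric mean as a fraction of the trimmed value. Two reduced tags indicate poor display, whereas loss of the C-terminal tag alone suggests truncation. Keep the best construct, and only then assess whether the fold needs stabilizing.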